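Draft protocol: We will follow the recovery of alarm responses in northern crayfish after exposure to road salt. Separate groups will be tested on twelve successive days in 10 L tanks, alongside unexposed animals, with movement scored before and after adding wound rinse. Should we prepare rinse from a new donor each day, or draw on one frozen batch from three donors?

Comments: The first option is attractive only if preservation wipes out the signal. Yet whatever a detector recognizes may come through treatment that wrecks its source. Membrane vesicles broken by mild detergent can still register in antibody assays, probably because their pieces retain the markers.

Underestimating what a crayfish can smell in thawed rinse would cost nine extra donors, and a potent late donor could pass for recovery. In fact, rinse can stay effective for about a month frozen, even at one donor per 10 L. This is unexplained and not consistent across labs, so take the second option with a check.

1. Collect 100 mL of cut-site rinse from each of three donors, then filter and pool it.
2. Immediately freeze daily aliquots, plus spares, at −20°C.
3. Dilute tenfold after thawing, and give 20 mL per tank within 3.5 hours.
4. Confirm that it slows unexposed animals more than water does, both beforehand and throughout the twelve days.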